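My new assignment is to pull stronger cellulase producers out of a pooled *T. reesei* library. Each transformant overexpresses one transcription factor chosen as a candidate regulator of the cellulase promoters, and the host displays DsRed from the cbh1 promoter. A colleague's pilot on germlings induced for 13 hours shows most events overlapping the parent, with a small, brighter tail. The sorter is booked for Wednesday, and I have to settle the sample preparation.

Is 13 hours long enough for these clones to show themselves? It can be too early when a library alters glycosylation, protein degradation or metabolism. Those processes probably restrict output only after secretion has built up, so good clones may resemble the parent while young. For that sort of pool I would induce mycelium for about three days and sort protoplasts.

Mine alters transcription factors. They act on the promoter driving the reporter, and their effects can appear early in induction. The pilot's bright tail agrees with that. Protoplasting would add days and lose more than half of the sorted cells, with no clear benefit.

I'll go ahead with germlings. On Tuesday evening I'll start fresh library and parent spores in 2% lactose with 0.003% sophorose. About 13 hours later, I'll set the gate against the parent and sort the brightest into individual wells. Once they have sporulated, I'll assay endoglucanase around day five of flask induction, normalize to mycelial protein, and compare with a marker-matched parent and some randomly picked transformants.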